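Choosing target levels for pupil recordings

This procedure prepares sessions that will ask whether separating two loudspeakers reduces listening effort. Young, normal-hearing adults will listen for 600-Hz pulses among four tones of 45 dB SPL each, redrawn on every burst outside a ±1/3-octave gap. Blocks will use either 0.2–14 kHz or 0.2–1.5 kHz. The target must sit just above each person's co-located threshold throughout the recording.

1. Measure both ranges, interleaved in each participant. Narrow-range thresholds average about 20 dB higher, whereas density arithmetic predicts 4 dB, so a calculated target could be inaudible. The cause is unknown, and listeners, practice and density could contribute.
2. Leave 20 dB of extra room for narrow staircases, possibly more when co-located, so that they begin audibly.
3. Calculate co-located minus separated threshold within each range, because the benefit of separation can change too.
4. Set each block's target from that participant's co-located threshold for that same range.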